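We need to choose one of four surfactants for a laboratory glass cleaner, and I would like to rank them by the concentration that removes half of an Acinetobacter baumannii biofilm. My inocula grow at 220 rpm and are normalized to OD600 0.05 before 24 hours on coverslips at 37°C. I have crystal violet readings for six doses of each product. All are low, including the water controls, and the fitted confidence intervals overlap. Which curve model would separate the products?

Your inocula were grown at 220 rpm, which probably left you little biofilm to remove. Shaken A. baumannii starters yield much less on glass than static ones, despite OD normalization. Every point on your curves is divided by that weak control, so another model is unlikely to rescue the ranking.

Regrow the starters from fresh colonies in low-salt LB for about 24 hours at 37°C with no agitation. Mix, dilute directly to OD600 0.05, and grow the coverslips as before. Because the gain is hard to predict, first check three or more independent static cultures against shaken ones of the same age. You want control scatter that is small beside the differences between products.

Next, repeat the dose series entirely from static starters, without pooling in the old readings. Calculate percent removal as 100 × (1 − treated/control), using blank-corrected values and each culture's own water control. Fit the curves and compare the concentrations giving 50% removal, with their intervals. This ranks removal of stained biomass and says nothing about killing.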